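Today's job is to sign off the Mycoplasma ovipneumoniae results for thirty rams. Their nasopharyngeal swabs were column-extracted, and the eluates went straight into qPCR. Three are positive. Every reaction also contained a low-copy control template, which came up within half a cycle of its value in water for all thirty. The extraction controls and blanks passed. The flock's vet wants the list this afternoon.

I should report these results as they stand, with three detected and twenty-seven not detected. Retesting at 1:10 is worthwhile when swab extracts inhibit PCR, as mucus-laden nasal samples can even after a column, and it may then uncover several times more positives. Here the control amplified on time in every extract, including the negatives, so there is no delay to relieve. Diluting would cost about 3.3 cycles and risk losing weak signals. The swabs also came from the preferred site, so I will send the list.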